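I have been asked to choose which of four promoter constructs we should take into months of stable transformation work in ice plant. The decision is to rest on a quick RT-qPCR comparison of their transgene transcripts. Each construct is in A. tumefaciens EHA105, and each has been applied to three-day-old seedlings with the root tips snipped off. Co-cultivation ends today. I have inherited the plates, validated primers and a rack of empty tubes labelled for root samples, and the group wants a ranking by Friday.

I must relabel those tubes and base the ranking on cotyledons. EHA105 expresses mainly there in young ice plants, while roots give no detectable GUS stain. Snipping the tip increases the share of seedlings transformed, but it does not direct expression to the cut. With roots, I could end up ranking background noise and discarding our best promoter.

After one recovery day, I will cut off the cotyledons, blot them and freeze them at once. Hypocotyls stay out, as they would probably dilute the signal. I will make replicate pools for each construct, dividing the target tissue mass by the mass of one cotyledon pair to get the seedling number, and staying below column capacity. Each run needs a plant reference transcript, no-RT controls and a plasmid control.

The evidence for this distribution is narrow, so I also want whole seedlings stained after a parallel infection with intron-containing GUS. If only the reference amplifies, I will consult those before rejecting a construct. My report will say that the ranking applies to cotyledons.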